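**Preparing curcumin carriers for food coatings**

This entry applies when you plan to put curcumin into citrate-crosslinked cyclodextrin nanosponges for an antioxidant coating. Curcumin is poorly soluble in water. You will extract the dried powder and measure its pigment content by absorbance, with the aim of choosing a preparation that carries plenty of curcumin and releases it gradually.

1. Confirm that the polymer tolerates ethanol, because some networks turn sticky.
2. Load from ethanol and water in parallel, since for naringenin in similar networks, ethanol soaking and filtering beats freeze-drying aqueous supernatant about tenfold.
3. In water, enclose excess curcumin in a dialysis bag to exclude undissolved solid.
4. Once loading plateaus, recover all polymer identically, so that collection cannot bias the assays.
5. Check for crystals and burst release, which suggest loosely held pigment.
6. Keep water if it loads equally well. Adopt ethanol if it wins without those signs.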